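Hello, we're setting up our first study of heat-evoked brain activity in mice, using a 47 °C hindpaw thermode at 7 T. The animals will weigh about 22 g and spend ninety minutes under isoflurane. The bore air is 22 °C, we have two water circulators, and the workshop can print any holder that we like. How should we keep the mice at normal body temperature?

Start from the fact that you have a small body in cool air, losing heat over most of its surface. You can either cut that loss or make it good. If you make it good through a limited area, that area must be hotter than the interior, and increasingly so as the air cools or the contact shrinks.

With a simple heated floor, the belly would bear that excess. You could well be applying a second noxious stimulus without recording it, and might underestimate the paw response, although the effect on fMRI remains untested.

Floor heating alone can give 44–47 °C at the skin while the back stays near 35 °C and the rectal reading looks perfect. So have the workshop print a chamber with a grid for the mouse. Connect one circulator to the floor and the other to the shell, and hold the air near 36 °C. Calibrate fiber-optic probes inside the magnet, then measure the underside, especially above the pipes, along with the back and rectum. Adjust until all stay within about 0.5 °C of target.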